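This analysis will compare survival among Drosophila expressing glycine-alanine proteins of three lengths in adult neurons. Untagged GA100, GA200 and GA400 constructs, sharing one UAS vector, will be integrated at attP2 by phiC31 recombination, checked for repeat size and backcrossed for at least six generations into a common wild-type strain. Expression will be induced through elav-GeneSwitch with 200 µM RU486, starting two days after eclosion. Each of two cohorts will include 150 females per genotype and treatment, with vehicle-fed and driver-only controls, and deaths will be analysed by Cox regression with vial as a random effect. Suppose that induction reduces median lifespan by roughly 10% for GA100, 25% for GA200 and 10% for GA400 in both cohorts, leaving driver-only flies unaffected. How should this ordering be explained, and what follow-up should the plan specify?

The ordering will be read as a real, non-monotonic effect of repeat length: in this system, GA200 shortens life more than either the shorter or the longer construct.

An unusually toxic insertion could produce such a peak if the transgenes had landed at random, but all three share one vector and the attP2 site. Repeat sizes are verified, and six backcrosses remove most unlinked background differences. Each line is also compared with its own vehicle-fed siblings, so any remaining mutation would have to act specifically upon induction to explain the result. The unaffected driver-only flies exclude RU486 toxicity as the cause. Line differences are therefore an unlikely explanation for a 15-point gap seen in both cohorts. We will report the genotype-by-treatment interaction from the Cox model, contrasting GA200 with each of the other lengths.

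The working explanation is that lengthening GA initially makes it more harmful, whereas at 400 repeats either less protein accumulates or it is packed into less damaging inclusions. Survival alone cannot separate these mechanisms.

Follow-up will measure transcript levels and soluble and insoluble GA in heads at matched ages before deaths begin, allowing for longer proteins carrying more antibody epitopes. Brain staining for GA and Ref(2)P will compare inclusion number, size and location. Scarce GA400 would point to limited production or faster clearance, while abundant GA400 in distinct deposits would favour a less toxic aggregation state.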